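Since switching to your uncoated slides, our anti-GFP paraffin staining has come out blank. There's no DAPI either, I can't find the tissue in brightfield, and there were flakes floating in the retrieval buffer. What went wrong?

Your sections have almost certainly come off the slides during retrieval, and the flakes were the tissue. Uncoated glass doesn't hold paraffin sections reliably in hot buffer. With no tissue left, the blank result says nothing about your antibody or GFP expression. Those sections can't be recovered, but the blocks are unaffected.

Recut at 4 to 5 µm onto positively charged or silane-coated slides. Float the sections on clean distilled water at about 40 to 45°C, without gelatin or other adhesive, which interferes with the charged surface. Drain them upright, dry overnight at 37°C, then bake for an hour at 60°C before dewaxing. Water trapped under a section is a common reason for lifting even on good slides.

Keep the retrieval that worked before, but avoid a rolling boil. Citrate at pH 6 for 20 minutes at about 95°C in a steamer or water bath is a typical setting, and is gentler on adhesion than pH 9 buffer. Let the slides cool in the buffer for 20 to 30 minutes, and don't squirt washes directly at the tissue.

Try one or two slides first, including a known GFP-positive sample, and check in brightfield after dewaxing and again after retrieval, before spending antibody. If tissue still lifts from charged slides, try a fresh box and longer drying. If only particular blocks fail, suspect fatty or poorly processed tissue, and try overnight retrieval at 60°C.

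For irreplaceable sections already on uncoated glass, bake for a few hours at 60°C and test a spare with that low-temperature retrieval, or with none, since some anti-GFP antibodies work without it. Some loss is still possible. If expression is strong, first dewax and rehydrate a spare without the long bake, mount in aqueous DAPI medium and look directly, as some GFP variants stay fluorescent in paraffin. This varies between tissues and labs, so check against a GFP-negative control and an immunostained known positive, and still stain if you see nothing.

The remaining uncoated slides are fine for routine H&E. If you need to use them for immunostaining, coat them with APES or poly-L-lysine before collecting sections, though buying charged slides is easier and more consistent.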